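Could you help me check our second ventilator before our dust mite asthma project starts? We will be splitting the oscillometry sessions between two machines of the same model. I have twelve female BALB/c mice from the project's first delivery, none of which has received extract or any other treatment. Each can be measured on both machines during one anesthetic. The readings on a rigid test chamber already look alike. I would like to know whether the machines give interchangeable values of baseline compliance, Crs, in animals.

An ordinary paired oscillometry comparison will answer this.

Crs becomes misleading when someone uses it to decide that allergen-inflamed lungs have normal compliance. After mite exposure, it can sit within a few percent of control values while compliance on a full-range loop from degassed lungs is down by about a third. Your mice are unexposed, and you are comparing the same quantity on two instruments, so there is no allergic deficit to overlook. Degassing would tell you nothing about their agreement.

Here is how I would proceed.

1. Decide beforehand how much disagreement you can tolerate, based on the smallest Crs difference you would want to interpret.
2. Calibrate each machine with the cannula you will use. Match tidal volume, breathing rate, end-expiratory pressure and oscillation settings.
3. Randomly assign six mice to start on each machine, so that drift during anesthesia does not masquerade as an instrument difference.
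4. Anesthetize and cannulate each mouse, keep it warm, and confirm that there are no leaks or breathing efforts.
5. Give your standard recruitment inflation, wait a fixed interval, and average three acceptable Crs readings.
6. Move the mouse promptly to the other machine, recheck the seal, and repeat the same sequence.
7. Subtract machine B's value from machine A's for each mouse, and plot that difference against the pair's mean. Report the average difference with its confidence interval, along with limits of agreement equal to the average difference ± 1.96 standard deviations of the differences.

Twelve animals give only rough limits, so look for them to fall comfortably inside your tolerance. If they do, accept the machines as interchangeable for baseline Crs, and balance your future groups across them. If they do not, inspect the tubing, valves and calibration before repeating the check.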